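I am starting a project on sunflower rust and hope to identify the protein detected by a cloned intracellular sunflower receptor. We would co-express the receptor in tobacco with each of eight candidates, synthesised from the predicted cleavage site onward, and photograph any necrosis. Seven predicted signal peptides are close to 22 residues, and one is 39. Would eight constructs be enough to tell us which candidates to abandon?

Eight constructs could find a hit, but they would not justify abandoning the rest. Among flax rust effectors expressed in flax and tobacco, removing the predicted signal peptide can take away most or all of the cell death seen with the complete protein. In flax, the opposite happens too, with only the shortened protein giving a response. Whether sunflower rust effectors behave this way is unsettled, so regard a single-construct negative as inconclusive in your screen as well.

Have the eight complete coding sequences synthesised and derive the predicted mature versions from them. The 39-residue prediction is well beyond the typical 15–30, so give that candidate several intermediate starts. Deletions of about 20, 26 and 32 residues are a reasonable first set, together with the site chosen by another predictor. Each shortened insert needs an in-frame start codon and its original stop, and all should share one 35S vector.

Mix each culture 1:1 with the receptor culture, photograph on day 5, and pursue every candidate that gives receptor-dependent necrosis in any version.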